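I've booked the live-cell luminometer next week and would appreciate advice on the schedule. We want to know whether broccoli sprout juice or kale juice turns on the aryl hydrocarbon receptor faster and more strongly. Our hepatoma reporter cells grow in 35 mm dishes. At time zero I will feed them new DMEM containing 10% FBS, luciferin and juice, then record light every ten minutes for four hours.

Your feed at time zero is itself a stimulus. New DMEM can lift this receptor's reporter more than two orders of magnitude above PBS, with no light exposure needed. Every trace could therefore mostly show the medium change. FBS may blunt that rise modestly one day and almost completely the next, so a stored blank curve cannot correct it.

Here is what I would do instead. Gently wash the dishes and start recording in warm calcium- and magnesium-free PBS containing luciferin and 10% juice, diluted further if toxic or saturating. Give controls the same volume of water. Use three dishes per condition, include a known agonist, and duplicate the set with the antagonist CH-223191 at 10 µM. Hold at 37°C, stop at four hours because PBS has no nutrients, and confirm that cells remain attached and viable.

At each time point, divide the juice signal by the matching water mean. Then repeat in neat adult human serum, where the stronger juice could become the weaker.

The background's size is poorly established across cell lines, so first record juice-free traces in all three liquids.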